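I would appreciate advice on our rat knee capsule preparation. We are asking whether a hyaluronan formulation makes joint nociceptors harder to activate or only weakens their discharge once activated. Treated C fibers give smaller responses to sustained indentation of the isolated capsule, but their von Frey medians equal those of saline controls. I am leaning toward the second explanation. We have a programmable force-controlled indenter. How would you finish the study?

Let the indenter measure activation force as well. Filaments sort fibers into broad force bins, and even a 50% increase can stay inside one bin. Both of your explanations still fit.

Program a continuous rise under feedback, from zero to 100 mN in 10 seconds, aimed at the most sensitive part of the field. Tune this on pilot capsules, then lock the tip and loading rate. Each fiber's threshold is the measured force when its first evoked spike occurs, allowing for conduction time. Retain unresponsive fibers as lying beyond the top force.

Next, deliver separate 10-second indentations at graded forces. If fibers have become harder to activate, fewer should answer the lightest ones. If that explains everything, the groups should overlap when discharge is plotted against force in excess of individual threshold.

Accept your second explanation only if the confidence interval for the threshold difference excludes a shift you would care about. Keep filament values out of that estimate, but collect them on the same fibers, because only indirect evidence says ramps resolve changes better.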